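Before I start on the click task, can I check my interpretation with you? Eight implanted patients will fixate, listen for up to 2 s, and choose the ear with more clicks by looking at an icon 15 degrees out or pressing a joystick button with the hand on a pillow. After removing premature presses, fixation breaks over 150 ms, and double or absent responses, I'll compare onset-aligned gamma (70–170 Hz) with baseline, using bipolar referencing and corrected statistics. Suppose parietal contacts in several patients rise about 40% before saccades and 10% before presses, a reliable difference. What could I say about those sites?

The signal begins as local population activity while the patient listens, decides and prepares a response. Clicks and evidence accumulation are common to both responses, so they should largely cancel if difficulty and response times are similar. Selecting a peripheral icon adds spatial attention, which remains part of what the saccade condition measures.

Trial screening then removes overt errors but could leave slight hand contractions during saccades, or tiny eye movements during presses. Such mixing would generally make the conditions more alike. To create the difference at a hand-related site, an unnoticed contraction would have to drive about four times the gamma increase of a real press, which is implausible with the hand supported and double responses removed. Small eye movements could contribute to the 10% rise, but that would mean the saccade preference was underestimated.

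At the electrode, neural activity is joined by the eye-muscle spike at saccade onset, which contains gamma frequencies. This matters most near the orbit and temporal pole. Parietal contacts are distant, and bipolar subtraction removes most of a shared far field, along with some widespread neural signal, leaving mainly local activity. Filtering can then spread the spike, or the visual response after the eyes land, backwards in time, but typically by only tens of milliseconds in this band. That could explain a blip at onset, but not a rise building earlier. Finally, dividing by a comparable baseline at the same contact preserves the ordering of the conditions.

These sites can therefore be described as showing greater premovement high gamma for saccadic than for manual choices, about 40% against 10%, consistent with a role in saccade planning or the accompanying spatial selection. This is a preference in this task. It does not establish that the sites are exclusive to eye movements, encode the accumulated evidence, or are necessary for the choice.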